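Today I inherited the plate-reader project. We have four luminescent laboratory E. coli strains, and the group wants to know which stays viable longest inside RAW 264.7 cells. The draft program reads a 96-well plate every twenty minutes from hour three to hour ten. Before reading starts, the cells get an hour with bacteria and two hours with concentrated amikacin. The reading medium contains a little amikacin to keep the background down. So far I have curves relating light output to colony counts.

The reading medium is what most needs changing. Macrophages continually sample their surroundings by pinocytosis, so amikacin can reach the bacteria I am trying to follow. A bacterium killed by drug goes dark just like one killed by its host. If my strains differ in susceptibility, I could record four nicely separated curves that say little about the macrophages.

I will read in antibiotic-free medium. Because the instrument also collects light from bacteria outside cells, I will need agar plates to check for them.

1. I will run time-kill curves in our medium and take the lowest amikacin concentration that leaves no survivors of any strain within two hours.
2. I will plate the inocula, add roughly one bacterium per cell, wait an hour, wash three times, and treat for two hours.
3. I will remove the drug with three warm washes sized for these smaller wells, then lyse and plate a starting set.
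4. The other wells will get complete reading medium without any antibiotic. I must check that the bottle has no penicillin or streptomycin.
5. From matched wells, I will plate supernatant after the washes, every couple of hours, and at the last reading.
6. At hour ten, I will check that the monolayers are intact, then wash, lyse, and plate them.

Uptake is 100 times the starting count divided by the inoculum count. Survival is the final count divided by the starting count, and I will compare it with the corresponding light ratio.

Regrowth is a real risk, since doubling every half hour gives about a 16,000-fold increase in seven hours. Unless supernatant totals stay well below lysate totals, I will improve the kill and washing, exchange medium between readings, or stop sooner. As a last resort I will keep the minimum effective amikacin, with drug-free wells beside it, and distrust any separation that needs the drug and follows susceptibility.

I know of no dose guaranteed harmless here, so one pilot plate will carry both conditions.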